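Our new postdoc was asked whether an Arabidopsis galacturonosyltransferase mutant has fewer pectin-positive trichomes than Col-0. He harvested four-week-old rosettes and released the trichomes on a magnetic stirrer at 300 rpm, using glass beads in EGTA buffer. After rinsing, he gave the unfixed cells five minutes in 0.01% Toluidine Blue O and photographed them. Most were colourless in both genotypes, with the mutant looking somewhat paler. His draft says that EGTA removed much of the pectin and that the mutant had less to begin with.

Neither conclusion follows yet. Gently stirred trichomes usually remain faint after five minutes even when pectin is present, although vortexed ones turn pink-purple that quickly. The probable reason is that undamaged cells let dye in slowly. He should restain both genotypes for 60 minutes in closed tubes, in the dark at room temperature, and divide the pink-purple count by all trichomes examined. An hour is not a proven endpoint, so he should extend it for both if many stay pale. Only a difference that persists once staining levels off deserves interpretation.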